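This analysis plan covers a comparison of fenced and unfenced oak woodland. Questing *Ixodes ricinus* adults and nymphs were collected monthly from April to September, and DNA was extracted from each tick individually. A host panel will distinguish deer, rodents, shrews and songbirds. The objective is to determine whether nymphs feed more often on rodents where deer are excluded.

All adult detections will be recorded as "larval or nymphal meal, stage unresolved," including single-host results. DNA from the larval meal can persist through both molts and be found roughly as often as the later meal, sometimes without it. Treating detections as nymphal could therefore credit rodents with feeding nymphs when they fed larvae.

Extracts will be assayed in triplicate. Two-host adults will retain both hosts, provided blanks are clean and cross-reactions are excluded. Shares of detected meals will be calculated by stage, plot and month, counting each host once per tick and dividing by all host detections.

For each plot, the rodent share of nymphal meals will be approximated as (A − fL)/(1 − f). Here A and L are rodent shares in adults and questing nymphs, and f is the larval fraction of adult detections. This assumes comparable cohorts and detectability. A fencing effect must hold across widely varied f, excluding values producing negative shares, and be supported by nymphs sampled from animals.

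Because carryover findings are limited and inconsistent, we will check our assay on adults fed different known bloods as larvae and nymphs.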